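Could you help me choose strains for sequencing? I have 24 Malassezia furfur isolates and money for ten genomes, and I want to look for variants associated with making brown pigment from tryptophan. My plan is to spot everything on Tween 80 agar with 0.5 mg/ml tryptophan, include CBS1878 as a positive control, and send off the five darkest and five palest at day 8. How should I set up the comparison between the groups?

Change the agar before you pick the groups, because your pale five could include capable producers. CBS14141 looks weak on Tween 80 agar at your dose, yet browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. CBS1878 browns on all three, so it would give you no warning.

1. Make peptone-free mDixon with 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre.
2. Plate every isolate with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, and incubate at 30 °C.
3. On days 4 and 8, score browning of colonies and agar against that isolate's tryptophan-free plate.
4. Leave unclassified any pale isolate seen only on Tween 80 agar.

Define the trait as browning on this medium. Many indoles are colourless, so a claim about low indole output would need a direct measurement, such as liquid chromatography–mass spectrometry of cultures with and without tryptophan. Choose your ten genomes from the mDixon scores, then compare variants between those groups.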